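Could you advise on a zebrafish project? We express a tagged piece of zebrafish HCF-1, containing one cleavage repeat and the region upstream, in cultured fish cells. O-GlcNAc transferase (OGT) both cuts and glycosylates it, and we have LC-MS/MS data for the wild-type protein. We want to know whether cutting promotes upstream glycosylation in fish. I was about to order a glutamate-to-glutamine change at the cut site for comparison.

Make your main control a mutant that OGT cannot dock on. In human HCF-1, replacing that glutamate leaves a tighter, uncleavable binding site and lowers upstream glycosylation, probably by trapping OGT. Your mutant could therefore lose sugar even if cutting is irrelevant.

Align your repeat with a human one and change the threonines corresponding to positions 17, 19, 21 and 22 to alanine, keeping the glutamate. Delete the repeat in a second construct, and confirm that neither is cut.

Analyze both alongside the glutamine mutant and the separated wild-type precursor and product. For one shared upstream peptide, divide each glycoform's signal by the total for all forms, including the unmodified one. If only the glutamine mutant drops, the mutation is responsible and cleavage matters little. If the docking mutant and deletion both shift, either lost cleavage or lost recruitment could explain it.

The human evidence is limited, so treat trapping in fish as a possibility. Compare OGT binding with UDP-GlcNAc present, and check that the fish upstream region binds OGT alone, since these controls depend on independent recruitment.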